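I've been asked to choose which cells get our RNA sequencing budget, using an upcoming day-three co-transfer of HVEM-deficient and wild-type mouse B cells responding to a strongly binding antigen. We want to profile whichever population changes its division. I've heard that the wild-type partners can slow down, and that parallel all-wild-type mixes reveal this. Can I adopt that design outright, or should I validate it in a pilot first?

I can adopt it outright. These are the cells, gene and time point for which the shift is known, and the added arm directly measures the baseline I need. Wild-type partners can divide so much less that they account for most of the gap. In chimeras, they can even carry an affinity-improving mutation more often. Without the control, I could spend the budget on the knockout while the larger division change lies in its neighbors.

First, I'll set up knockout:reference and wild-type-littermate:reference transfers together. Both get the same reference preparation, allotype arrangement, ratio, cell number and immunization. I'll divide the hosts about evenly, since my choice rests on differences between animals.

Second, I'll record the highly divided fraction within each population. A knockout-to-reference ratio would only tell me who won.

Third, I'll graph the four populations, writing M and Rm for the knockout and reference means in one arm, and W and Rw for the littermate and reference means in the other.

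Fourth, I'll work out M − W for the knockout's change under competition and Rm − Rw for the partners' change. I'll also calculate (M − W) − (Rm − Rw), the corrected gap. That would suffice for relative fitness, but it cannot choose my samples. Each estimate gets a confidence interval, with mice as replicates and experiments as blocks.

Fifth, I'll read the partners' interval before narrowing the sequencing. Profiling only knockout and littermate cells is justified when it excludes a meaningful share of the gap. A reference shift means reporting both changes and profiling the reference cells from both arms, while a wide interval gives me no grounds to drop anything.

I'll put the control mix into the first real experiment and bank sorted cells from all four populations.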